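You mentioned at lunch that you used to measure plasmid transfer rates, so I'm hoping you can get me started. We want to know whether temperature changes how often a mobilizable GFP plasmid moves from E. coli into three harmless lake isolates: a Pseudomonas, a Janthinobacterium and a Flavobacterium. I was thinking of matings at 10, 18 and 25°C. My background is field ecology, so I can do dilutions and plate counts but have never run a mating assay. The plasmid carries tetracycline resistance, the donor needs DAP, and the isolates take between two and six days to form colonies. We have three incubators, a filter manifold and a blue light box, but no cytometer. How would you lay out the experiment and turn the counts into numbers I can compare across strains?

I'd run filter matings for all nine combinations on four separate days with fresh cultures, rotating incubator temperatures if possible. Pilot first to find a tetracycline concentration that suppresses each isolate at full plating density for the whole incubation, and confirm that your donor supplies transfer functions. Check that the replicon, marker and GFP work in each host, especially Flavobacterium, where standard E. coli versions usually fail. Tetracycline can also let plasmid-free F. psychrophilum form colonies after about a week, inflating counts. If your Flavobacterium does likewise and is gentamicin sensitive, try an aac(6′)-aph(2″) marker with 10 µg/mL gentamicin.

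Wash the cultures, mix about 10⁸ cells of each partner, and collect on 0.2 µm filters. Incubate on prewarmed or prechilled R2A with 0.3 mM DAP for a fixed time, starting with six hours to limit growth and extending if colonies are scarce. Include donor-only and recipient-only filters, a plasmid-free donor mating to measure background, and partners mixed just before plating to reveal mating on the plates.

Vortex each filter in 1 mL saline and plate dilutions. Count donors on LB with DAP at 37°C, recipients on R2A, and transconjugants on R2A with tetracycline. Grow all isolate plates at one temperature, in the dark. Confirm some restreaked colonies by PCR, since Pseudomonas can fluoresce naturally and violet pigment can mask GFP, and multiply counts by the fraction confirmed.

Report transconjugants per recipient, and also T/(D × R × time), using transconjugant, donor and recipient counts per filter. The latter assumes little growth, so count at the start too. Analyse log values for strain, temperature and their interaction, blocking by day, and report zeros as below the detection limit.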